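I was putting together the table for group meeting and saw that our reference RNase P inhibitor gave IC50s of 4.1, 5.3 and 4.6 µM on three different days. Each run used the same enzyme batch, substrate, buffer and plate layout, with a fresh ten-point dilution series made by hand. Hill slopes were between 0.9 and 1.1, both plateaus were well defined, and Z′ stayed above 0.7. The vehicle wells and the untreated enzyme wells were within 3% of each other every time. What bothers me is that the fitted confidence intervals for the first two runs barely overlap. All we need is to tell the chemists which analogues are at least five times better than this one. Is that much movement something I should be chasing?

No, that is very good reproducibility. Your values span only 1.3-fold, and agreement within about twofold between days is normally considered fine for a biochemical IC50. Your slopes, plateaus and controls give no reason to look further.

The confidence intervals barely overlap because each reflects only the scatter around that day's curve. They leave out anything that shifts the whole curve, such as small differences in a handmade dilution series, so they understate the variation between days.

For the table, report the geometric mean of 4.6 µM, with the range of 4.1 to 5.3 µM and n = 3. An analogue five times better would come in at about 0.9 µM or below, far outside that variation. Keep the reference on each plate and give the chemists fold improvement against that day's value. Repeat anything near the cutoff, say four- to sixfold better, on two more days before calling it.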